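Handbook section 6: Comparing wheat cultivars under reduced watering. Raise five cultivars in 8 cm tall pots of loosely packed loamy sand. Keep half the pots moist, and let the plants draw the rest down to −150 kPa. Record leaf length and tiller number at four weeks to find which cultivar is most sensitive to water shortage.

Blaming water shortage could mislabel a cultivar that dislikes hard soil. This much drying can roughly triple penetration resistance, and comparable resistance stunts well-watered, well-fed wheat.

1. Prepare spare planted pots, wet and dry, so probing won't damage scored plants.
2. Push a 2 mm, 30° cone penetrometer 50 mm into each, because even loose packing can harden.
3. Record resistance beside matric potential, since plants experience both.
4. Because hardening's share of the stunting is unsettled, write "sensitivity to soil drying" unless you have separated the stresses.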